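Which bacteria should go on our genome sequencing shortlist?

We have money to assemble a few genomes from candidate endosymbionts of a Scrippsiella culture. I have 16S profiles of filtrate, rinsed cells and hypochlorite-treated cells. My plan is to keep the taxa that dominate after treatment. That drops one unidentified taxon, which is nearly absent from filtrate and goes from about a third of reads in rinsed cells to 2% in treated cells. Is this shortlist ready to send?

Best answer: Put that taxon back, because your rule could discard the very organism you want. Bacteria that live inside algae can shrink to a few percent of reads after hypochlorite. One possible reason is that the wash damages internal DNA. Another is that an internally replicating bacterium has an abundant form outside the cell. Both would be reproducible, so replication cannot make the rule safe.

I would allocate the money as follows.

1. Select candidates by comparing rinsed cells with filtrate. Do not rank them by the treated-to-rinsed ratio, which is not the proportion inside.
2. Put unidentified sequences on a reference phylogeny. Prioritize members of obligately intracellular groups even when bleach depletes them.
3. Screen the culture by 18S sequencing, so you do not pay for the symbiont of a contaminating eukaryote.
4. Before excluding anything on location, image it by fluorescence in situ hybridization (FISH), using a specific probe and an antisense control. Check orthogonal confocal views for signal within the wall, ideally backed by transmission electron microscopy. This step should carry the most weight.
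5. Look at many cells and estimate load by digital PCR and FISH flow cytometry. Bacteria per positive cell = taxon 16S copies ÷ (16S copies per genome × host cells × fraction positive). This includes attached bacteria. A low load warns you that host DNA will swamp the library.
6. Sample along the growth curve before choosing a harvest day, because the target's share may vary severalfold.

If the order must go out first, list the taxon with both percentages as "closely associated, location unresolved." Note that attachment, an internal resident's extracellular stage, and destruction of internal DNA all fit.

Keeping it does not make it an endosymbiont, as surface bacteria decline too. Support for this caveat is sparse, and internal bleach damage is unconfirmed, so you cannot rescue the ranking with a correction factor.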